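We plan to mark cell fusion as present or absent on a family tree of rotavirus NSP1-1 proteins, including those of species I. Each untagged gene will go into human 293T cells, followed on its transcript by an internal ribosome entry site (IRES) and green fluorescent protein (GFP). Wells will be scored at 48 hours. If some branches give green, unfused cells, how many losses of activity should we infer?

Inferring a loss requires an inactive protein. Green shows only uptake and transcription, since GFP is translated separately. Visible fusion also requires enough working protein and a suitable scoring time. Indeed, in 293T cells, two species I proteins fuse weakly alone at 18 hours, yet undetectably from IRES-GFP at about 48. Whether format or timing explains this is unsettled.

Therefore, accept clear positives, but retest negatives beside the untagged gene alone at both times, with empty-vector, known-fusogen and GFP controls. Count fusion in either format as activity, and infer losses only after retesting.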